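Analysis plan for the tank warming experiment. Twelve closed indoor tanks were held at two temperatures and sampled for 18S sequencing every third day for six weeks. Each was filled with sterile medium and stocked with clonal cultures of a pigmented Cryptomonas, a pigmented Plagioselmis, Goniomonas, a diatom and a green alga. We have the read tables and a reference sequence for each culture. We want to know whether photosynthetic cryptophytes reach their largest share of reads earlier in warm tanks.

The natural first move is to keep the Cryptomonas and Plagioselmis reads and drop Goniomonas, and that is what we will do. In lake water, this can fail because cryptophytes without visible chloroplasts appear to be classified with photosynthetic relatives, even after Goniomonas and the heterotrophic CRY1 lineage are removed. The curve must then come from cells scored for plastids. These tanks, however, began with sterile medium and known clones. There is no wild population to contribute hidden heterotrophs, so each cryptophyte sequence belongs to a strain whose pigmentation we know.

1. We will trim primers, filter by quality, infer sequence variants and remove chimeras, using identical settings for all tanks.

2. We will match variants to the culture references and inspect blanks and unmatched variants as routine contamination control. Failed libraries will be excluded before treatments are compared.

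3. For each sample, we will add the Cryptomonas and Plagioselmis reads and divide by all eukaryotic reads. Goniomonas will contribute only to the denominator.

4. We will plot this share against day for every tank. The five strains will also be shown individually, since a decline in the diatom or green alga can raise the cryptophyte share.

5. We will record the day of each tank's maximum, flagging any that falls on the first or last sampling date, because the true peak could lie outside the series.

6. We will estimate the difference in mean peak day between temperatures, with a confidence interval, treating tanks as the replicates. Each peak date is limited by the three-day sampling interval.

The result will be reported as the relative 18S abundance of photosynthetic cryptophytes. Gene copy number differs among strains, so we will not present it as a share of cells. No additional plastid scoring is needed to answer this question.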